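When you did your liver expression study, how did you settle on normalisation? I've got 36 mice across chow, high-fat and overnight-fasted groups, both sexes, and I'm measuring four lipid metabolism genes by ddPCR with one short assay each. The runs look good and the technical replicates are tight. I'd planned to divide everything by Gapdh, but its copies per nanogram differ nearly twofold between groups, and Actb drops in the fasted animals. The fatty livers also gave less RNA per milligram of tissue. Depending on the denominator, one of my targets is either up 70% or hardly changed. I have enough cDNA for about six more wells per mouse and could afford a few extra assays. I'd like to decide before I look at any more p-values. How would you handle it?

I haven't run a study of my own, but for yours I'd use the geometric mean of two or three validated reference genes. Gapdh and Actb can both respond to nutritional state in liver, so I wouldn't rely on either.

1. Order four candidates from different pathways, such as Tbp, Hprt, Ppia and Rplp0. None is guaranteed stable under these diets. Find the dilutions on pooled cDNA first, because Ppia and Rplp0 can saturate the droplets.

2. Run all 36 mice in single wells, since your replicates are tight, with groups and sexes balanced across plates. That costs four wells per mouse, or two if you duplex genes of similar abundance.

3. Choose the references without looking at the targets. NormFinder suits this because it accounts for your six diet and sex groups. A geNorm M below about 0.5 is a useful cross-check. Plot copies per nanogram too: if all candidates shift together, recheck RNA concentrations by fluorometry and look for an RT batch effect.

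4. Write down the reference set and model, then analyse log2 ratios with diet, sex and their interaction. Treat the mouse as the unit, and correct for your planned comparisons across the four targets.

If no set is stable, use copies per nanogram of fluorometrically measured RNA, provided RT inputs were equal. I'd report that as a sensitivity analysis anyway, remembering that total RNA is mostly ribosomal and that fasting reduces liver RNA content.

The lower yield from fatty livers is expected, because lipid adds weight without RNA. Copies per milligram would therefore partly measure steatosis, and only makes sense if your question concerns output per tissue mass.

A nearly twofold shift in Gapdh is enough to create or hide your 70% effect. If the increase holds with both the validated references and RNA input, I'd believe it. Otherwise, report both estimates with confidence intervals and say that it depends on normalisation.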